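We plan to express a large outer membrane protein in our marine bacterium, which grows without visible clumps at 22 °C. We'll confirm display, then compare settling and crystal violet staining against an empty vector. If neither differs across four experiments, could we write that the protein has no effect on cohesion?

Both of your readouts need more than the activity you are naming, and anything lacking that extra ingredient will look inactive. Think of young brain organoids, whose medium can show none of a hormone that their enzyme makes, possibly because the cells retain or degrade it.

Your cells must either find each other and form sinking clumps or attach to a well. You would therefore risk overlooking real cohesion, and could report only unchanged settling and biofilm formation.

Proteins with that profile can still make cells harder to separate after packing. Spin 5 mL at OD600 0.5 for five minutes at 3,200 × g, leave the pellet undisturbed in its liquid, and roll at 33 rpm. Sample OD from the top for two hours, and see whether it climbs more slowly than the control's before writing that sentence.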